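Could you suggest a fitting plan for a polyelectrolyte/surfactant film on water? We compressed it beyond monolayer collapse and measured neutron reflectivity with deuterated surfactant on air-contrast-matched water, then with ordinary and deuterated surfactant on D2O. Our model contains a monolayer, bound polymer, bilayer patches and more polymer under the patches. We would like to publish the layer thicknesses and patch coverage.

Data like these come from three separately prepared films, each made with different isotopic ingredients. Treating them as three views of one structure usually works for the monolayer. Beneath it, coverage may depend on the ingredients: patches covering over a third of the surface in two compositions can be undetectable with deuterated surfactant on D2O. The mechanism is unproven, and you will need to test the size and direction of any effect in your mixture.

First, simulate every contrast from no patches to more than you expect. Start deuterated surfactant on D2O with just the monolayer and its bound polymer, omitting both the patches and their polymer.

Second, calculate each layer's scattering length density, Σφᵢρᵢ, from the component volume fractions φᵢ and exchange-corrected scattering length densities ρᵢ. Deuterated patches are almost invisible in D2O, so their polymer supplies most of their signal. Removing the bilayer alone would hardly change that curve.

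Third, link the chain, headgroup and bound-polymer parameters across all curves, holding chains and headgroups equimolar.

Fourth, and most importantly, run two fits. Share everything in one. In the other, share the extended layers' thicknesses but give each contrast its own volume fractions for them, with zero permitted. Untie contrasts only where the improvement is clear. Make this comparison before reshaping the shared polymer layer, and never let two matching contrasts decide the third.

Fifth, add up the surfactant excess, Γ = Σφd/(N_A V), where φ is each layer's surfactant fraction, d its thickness, N_A Avogadro's number and V the molecular volume. Compare it with the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. Exceeding a full monolayer supports patches for that composition alone.

Publish each coverage with its isotopic composition, describing any zero as no extended structures resolved. Repeat films and ellipsometry on each composition help distinguish a real difference from film variability or misassigned polymer.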